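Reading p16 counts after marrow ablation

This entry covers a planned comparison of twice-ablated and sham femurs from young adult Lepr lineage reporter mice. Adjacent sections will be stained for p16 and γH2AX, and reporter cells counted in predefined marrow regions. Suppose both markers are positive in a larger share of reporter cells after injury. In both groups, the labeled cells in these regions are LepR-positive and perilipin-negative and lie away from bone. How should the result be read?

Compare the pooled marker-positive fraction of reporter cells between injured and sham mice, and read it as a stromal measurement. Pooling causes trouble when the scored tissue contains labeled adipocytes, which can carry most of the p16 signal after repeated injury, or labeled bone cells. Here the labeled cells are LepR-positive, lack perilipin and sit away from bone, so the ordinary count represents stroma.

1. Keep to the predefined regions, and code the images before scoring. Choosing fields by brightness, or knowing the treatment, can inflate a difference.
2. Set one threshold for each stain using its negative control, and apply it to both groups. A shifting threshold can create an apparent response to injury.
3. Count every nucleated reporter cell in each region, and record whether it is p16-positive. Try a z-stack when nuclei overlap, because a neighboring blood cell's signal can otherwise be credited to a labeled cell.
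4. Divide the positive reporter cells by all reporter cells counted for that mouse. Using a fraction prevents a change in stromal cell number from being read as a change in marker frequency.
5. Compare the groups with one value per mouse, and give the difference with its confidence interval. Fields from the same femur are not independent replicates.
6. Repeat the calculation for γH2AX on the adjacent sections. A senescence claim needs an arrest or DNA damage marker to agree with p16, and γH2AX provides that check.
7. State which regions and time point were sampled, since the counts describe those cells. If the project also asks about regenerative capacity, run a separate colony assay, because staining does not measure function.

In the supposed result, p16 rises in perilipin-negative, LepR-positive cells, and the DNA damage marker agrees. Keep the pooled counts and report them as evidence of stromal senescence in the scored regions.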